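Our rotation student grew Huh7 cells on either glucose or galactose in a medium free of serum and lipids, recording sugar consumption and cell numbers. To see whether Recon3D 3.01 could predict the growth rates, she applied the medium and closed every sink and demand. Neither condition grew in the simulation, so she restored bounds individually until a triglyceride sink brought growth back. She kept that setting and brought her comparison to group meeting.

That sink feeds both simulations fat, which confounds the sugar comparison. It rescues growth because the model cannot turn its own fatty acids into the generic chains its phospholipids require.

She should shut it again and supply the missing cytosolic step: oleoyl-CoA + palmitoyl-CoA + stearoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA, with equal shares assumed. She also needs reversible conversions from Rtotal-CoA to Rtotal2-CoA and Rtotal3-CoA. The comparison can be repeated once each donor is producible, biomass forms, and a run without any uptake yields no ATP or carbon.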